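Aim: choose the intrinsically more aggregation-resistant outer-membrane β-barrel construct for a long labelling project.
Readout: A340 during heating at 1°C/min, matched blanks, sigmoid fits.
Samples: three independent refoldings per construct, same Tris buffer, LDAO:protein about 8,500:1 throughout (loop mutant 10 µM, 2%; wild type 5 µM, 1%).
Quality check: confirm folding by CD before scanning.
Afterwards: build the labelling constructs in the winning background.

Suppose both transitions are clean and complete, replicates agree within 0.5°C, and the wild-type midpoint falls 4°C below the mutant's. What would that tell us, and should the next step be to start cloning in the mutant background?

Each barrel starts the scan wrapped in LDAO, at about 87 mM detergent for the mutant and 44 mM for the wild type. Both are far above the critical micelle concentration of 1 to 2 mM, so the number of micelles per protein is nearly equal. Their surroundings still differ, because a mutant molecule has twice as many protein neighbours and twice as many micelles in a given volume.

As the cuvette warms, the Tris becomes more acidic, but equally for both constructs, and the shared ramp gives them the same time at each temperature. CD will have addressed gross misfolding at the outset. The important moment comes when the barrel loosens and exposes hydrophobic surface, which can either be covered by detergent or stick to another protein. More protein favours sticking and makes turbidity visible sooner. More detergent may favour shielding, alter the micelles and slow the growth of aggregates to a size that scatters at 340 nm. Holding the ratio constant does not guarantee that these effects cancel, and blanks remove only the detergent's own signal.

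It is tempting to say that the mutant won despite its higher concentration, so its true advantage must be larger still. That holds only if doubling the LDAO gave little protection, which these samples cannot establish. Clean curves and agreement within 0.5°C make the 4°C gap convincing, but a concentration effect would be just as reproducible. You would know that the mutant at 10 µM in 2% LDAO turns turbid later than the wild type at 5 µM in 1%, without knowing that the sequence is responsible.

Hold the cloning for one matched comparison, with three refoldings of each construct at 5 µM and the same LDAO concentration, using whichever level is closer to your labelling conditions. If the mutant remains higher by clearly more than the replicate scatter, build in that background. If the gap vanishes or reverses, use the wild type.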